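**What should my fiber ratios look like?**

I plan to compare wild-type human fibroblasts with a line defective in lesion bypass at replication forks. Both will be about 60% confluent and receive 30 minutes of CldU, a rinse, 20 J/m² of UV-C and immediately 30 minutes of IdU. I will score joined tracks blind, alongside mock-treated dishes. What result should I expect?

**Best answer**

Measuring straight after treatment can make a slowly developing effect appear absent. Bacillus cells given mycophenolic acid, for instance, seem barely stressed in the first hour but respond strongly later. In fiber work, illudin S hides defects this way, probably because it must be activated before making lesions, and it needs about three hours between washout and IdU.

That problem requires the damage to lag behind the exposure. UV-C photons are absorbed by DNA itself, so your lesions are already there when IdU goes in.

Expect mock ratios near one and lower ratios after irradiation, with a larger drop in the mutant if its defect limits bypass of these lesions. Irradiate between consecutive pulses as planned, and calculate IdU/CldU for each joined fiber.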